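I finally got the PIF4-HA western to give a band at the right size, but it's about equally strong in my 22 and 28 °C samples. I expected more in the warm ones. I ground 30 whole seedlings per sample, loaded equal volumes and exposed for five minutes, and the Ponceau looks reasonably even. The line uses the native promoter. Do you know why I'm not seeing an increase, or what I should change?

My first suspect is harvest timing, since PIF4 cycles daily and the warm increase can be modest. A saturated exposure could also hide it.

- Try the quick check first by imaging for 10, 30 and 60 seconds. On the next gel, include half and quarter loads to check linearity.
- Shift half your seedlings to 28 °C and harvest both sets together after about four hours. In short days, also sample just before dawn under dim green light.
- Run untagged Col-0 to confirm the band is PIF4-HA.
- Freeze immediately and extract in hot SDS buffer, as PIF4 degrades quickly. Normalise to total protein.

If it stays flat, check hypocotyl elongation or YUC8 induction. A normal response would suggest PIF4 activity is rising without much change in whole-seedling abundance.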